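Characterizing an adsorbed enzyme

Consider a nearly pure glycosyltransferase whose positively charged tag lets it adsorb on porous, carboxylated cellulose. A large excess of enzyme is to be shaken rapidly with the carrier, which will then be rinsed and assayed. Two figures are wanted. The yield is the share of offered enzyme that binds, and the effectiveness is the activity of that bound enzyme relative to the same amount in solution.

Both figures depend on the amount bound, and the activity lost from solution is an unsafe measure of it. In this system, with about 150 mg of protein offered per gram of dry carrier at 1000 rpm, the unbound protein ends up as much as 30% or so less active per milligram. Treating all missing activity as bound gives about twice the yield and half the effectiveness obtained from protein. Other enzymes, carriers and lower loadings must be checked individually, by the same procedure.

1. Measure total protein, P₀, and total activity, A₀, before loading. The enzyme must be nearly pure, because total protein in a crude extract does not track it.
2. After loading, measure both totals in the supernatant plus rinses, giving P₁ and A₁. Use buffer shaken with carrier as the protein blank. Look for precipitate, which would be scored as bound.
3. Assay the rinsed carrier under the same conditions to obtain its total activity, A_obs.
4. Compare the specific activities a₀ = A₀/P₀ and a₁ = A₁/P₁, alongside enzyme shaken alone. Even a perfectly stable control cannot exclude a loss that requires carrier.
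5. Calculate protein yield as (P₀ − P₁)/P₀ and activity yield as (A₀ − A₁)/A₀.
6. Calculate effectiveness as A_obs/[(P₀ − P₁) × a₀].

A fall in specific activity does not reveal its own cause. Dissolved enzyme might be inactivated by shaking with the solid. Active molecules might instead bind preferentially, and step 6 would then overstate how much activity they keep.

Slower shaking lessens the fall, as is known for one such enzyme at 500 rather than 1000 rpm. Thin evidence suggests that the faster speed makes the more active catalyst, however, so compare activity per gram of carrier before choosing.

When a₁ matches a₀, quote either yield. When it is lower, quote both, mark the activity yield as apparent, and specify that effectiveness refers to bound protein.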